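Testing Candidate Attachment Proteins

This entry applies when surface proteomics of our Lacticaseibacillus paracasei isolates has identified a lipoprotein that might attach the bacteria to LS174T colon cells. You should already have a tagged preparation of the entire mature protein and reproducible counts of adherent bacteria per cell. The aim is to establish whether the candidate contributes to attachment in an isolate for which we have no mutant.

Compete with a fragment that binds colon cells but not bacteria, and always include the entire protein for comparison. An entire adhesin can link the two, turning the expected decrease into a tenfold or greater increase.

1. Measure binding to cells and intact bacteria separately by cytometry, with antibody-only blanks. Only proteins that bind both need shortening.
2. Express the predicted ligand-binding domain, trimming the N-terminal region first, because signal peptide removal may leave bacterial binding intact.
3. Require retained cell binding and background bacterial binding. Redesign otherwise, since weak linking can conceal inhibition.
4. Add fragment, entire protein or irrelevant protein with bacteria for one hour at 0.1–10 µg/ml. Increase to fragment saturation so that negative results are interpretable.
5. Normalize bacteria per cell to the irrelevant control, which accounts for nonspecific effects. This gives R, and percent inhibition equals 100 × (1 − R).
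6. Treat fragment inhibition with entire-protein enhancement as support for involvement. Delete and complement when possible, because paralogs can share sites.
7. If the saturating fragment has no effect, change cell lines, because other adhesins may suffice here.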